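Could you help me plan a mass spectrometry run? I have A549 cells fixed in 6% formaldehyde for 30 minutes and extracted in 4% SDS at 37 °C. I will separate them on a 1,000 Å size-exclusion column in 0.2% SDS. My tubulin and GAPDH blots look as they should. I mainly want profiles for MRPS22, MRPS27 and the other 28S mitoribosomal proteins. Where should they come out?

The usual first move is to look near a megadalton, but expect these proteins late, at their individual sizes. Your blots establish crosslinking only in the cytosol, and matrix complexes can still dissociate in SDS after fixation this strong.

Collect the entire run and calibrate in your SDS buffer. Because the evidence covers few conditions, blot the fractions for MRPS22 and MRPS27 before booking instrument time, and fractionate a native extract for comparison. If they appear assembled natively but monomeric after fixation, crosslinking was probably insufficient, and you should use the native profiles.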